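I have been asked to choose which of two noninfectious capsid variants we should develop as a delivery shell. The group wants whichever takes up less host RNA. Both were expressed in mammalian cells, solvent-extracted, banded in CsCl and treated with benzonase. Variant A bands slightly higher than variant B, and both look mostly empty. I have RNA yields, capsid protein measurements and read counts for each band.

I could divide RNA by protein and pick the lower number, but that assumes the RNA belongs to the shells. Cellular RNA can get through all these treatments without a capsid. Its amount varies with density, so I might simply pick the variant that bands in a cleaner place.

I first need equal numbers of producing and mock-transfected cells processed side by side, ideally three times. I will align the tubes and draw two mock fractions, one at A's height and one at B's, visible or not. Everything gets the same dialysis, digestion, extraction and sequencing. I will record yields rather than trust autoscaled traces.

In edgeR, I will test each variant against its own mock, with enrichment roughly the ratio of counts per million (CPM). My starting filters are CPM above 1 in two or more samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean particle log2 CPM above 0.5. Hits between mocks would mean tightening them.

Our choice depends on amounts, so I will run RT-qPCR for candidates and rRNA on equal fraction volumes, then compare the excess over mock per unit of capsid protein. Sequencing total RNA from all cultures will show whether abundance or induction explains any apparent preference.

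A few full particles could skew the ranking. I will check particle and mock fractions by electron microscopy for cellular complexes and classify at least 100 particles per preparation as full, empty or indeterminate. If rebanding sharply lowers RNA per unit of protein, I will suspect carryover. Finally, I will disrupt and redigest both particles and mocks to test enclosure.

This background is poorly characterized, so I cannot guess its size here. If neither variant exceeds its mock, I will report that these data cannot rank them and that nonselective capture remains possible.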